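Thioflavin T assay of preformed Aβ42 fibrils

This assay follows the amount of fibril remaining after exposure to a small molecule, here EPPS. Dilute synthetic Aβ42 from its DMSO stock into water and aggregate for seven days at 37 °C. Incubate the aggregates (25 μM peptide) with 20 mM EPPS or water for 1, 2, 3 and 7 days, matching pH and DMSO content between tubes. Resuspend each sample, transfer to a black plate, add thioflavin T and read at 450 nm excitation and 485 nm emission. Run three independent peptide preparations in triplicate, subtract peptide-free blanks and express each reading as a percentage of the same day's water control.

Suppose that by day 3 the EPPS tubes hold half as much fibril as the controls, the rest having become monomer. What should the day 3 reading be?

Thioflavin T becomes bright when binding to cross-β fibrils stops its two rings from twisting. Free dye is dim and monomeric Aβ adds almost nothing, so with enough dye and the same fibril structure, the blank-subtracted signal is roughly proportional to fibril mass. Resuspending brings settled fibrils back into the sample, and using the same day's control accounts for further ageing.

The main question is whether EPPS could lower the signal with every fibril still intact. It is in 800-fold excess over peptide, so even weak binding to the dye or its sites deserves a thought, and peptide-free blanks would not reveal competition. To mimic a halving, though, it would have to displace or quench about half of the bound dye. EPPS is a small, very hydrophilic buffer related to HEPES, in which this assay is routinely run at similar concentrations. It has no aromatic surface to stack with the dye or compete for the fibril grooves, and it absorbs at neither wavelength. Interference on that scale is unlikely.

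EPPS also adds ions that the water control lacks, which could alter binding of the cationic dye. With pH matched, it contributes only about 10 mM ionic strength or less around neutral pH. I would expect a modest shift at most, and less if you add the dye in a common buffer. If nothing had disaggregated, the EPPS tubes should therefore read near 100%. You can confirm this by adding EPPS to an aliquot of control fibrils just before reading, since dye interference would appear at once, whereas disassembly over days would not.

With half the fibril converted to monomer, the day 3 reading should be about 50% of that day's water control, after blank subtraction.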